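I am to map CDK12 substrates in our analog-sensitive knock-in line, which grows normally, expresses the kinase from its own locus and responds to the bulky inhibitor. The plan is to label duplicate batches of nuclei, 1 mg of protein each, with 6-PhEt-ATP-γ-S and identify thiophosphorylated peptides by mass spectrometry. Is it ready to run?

Our confidence in this line comes from switching an enzyme off, but now I need that enzyme to make something measurable. Even a scarce enzyme can be inhibited to great effect. Labeling demands enough enzyme, and enough vacant sites, for product to accumulate.

Here the product is thiophosphate, and endogenous CDK12-AS can deposit too little, probably through scarcity or because its sites are already phosphorylated. I could get a short list that lacks even the polymerase II C-terminal domain.

So it isn't ready, since inhibitor sensitivity doesn't establish adequate labeling. I'll express extra, tagged CDK12-AS in the knock-in, confirm the increase by immunoblot, and immunoprecipitate it to check cyclin K binding. Then I'll alkylate labeled aliquots and blot for thiophosphate ester, comparing against the knock-in alone and wild-type nuclei. Samples go for mass spectrometry once the extra kinase clearly increases specific labeling.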